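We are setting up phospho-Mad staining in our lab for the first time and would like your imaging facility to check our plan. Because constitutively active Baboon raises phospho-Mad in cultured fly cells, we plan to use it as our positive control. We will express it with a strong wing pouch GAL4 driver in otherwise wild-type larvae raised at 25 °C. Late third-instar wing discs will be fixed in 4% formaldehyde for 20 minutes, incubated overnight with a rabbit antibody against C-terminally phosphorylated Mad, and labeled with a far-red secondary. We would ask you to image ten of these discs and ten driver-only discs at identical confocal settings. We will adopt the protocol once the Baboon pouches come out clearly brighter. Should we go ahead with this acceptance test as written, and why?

My first concern is whether these pouches must contain more phospho-Mad, because otherwise a good stain could fail the test.

A strong driver at 25 °C should supply plenty of receptor, and the activated form needs no ligand. But Baboon's usual substrate is dSmad2. Its ability to phosphorylate Mad in cultured cells doesn't tell me how it will divide its activity in a disc, where the proportions of receptor and Smads may differ. These larvae have their normal dSmad2, which could outcompete Mad. Excess Baboon might also tie up Punt, the type II receptor it shares with Thickveins, weakening the existing Dpp signal. The pouches could therefore be unchanged, or even dimmer, with perfectly good staining.

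Would a brighter pouch at least be convincing? Not entirely. Baboon should generate abundant phospho-dSmad2, whose phosphorylated tail resembles Mad's. I haven't been told that the antibody distinguishes them, so cross-reaction could produce a pass.

Could the signal be lost later? Twenty minutes in 4% formaldehyde should preserve it in such thin tissue, overnight incubation gives ample access in permeabilized discs, and autofluorescence is low in the far red. Ten discs per group at identical settings should reveal a clear difference. I see no reason to change those steps, but none of them repairs an uncertain control.

The driver-only discs already offer a firmer one. Dpp produces a central phospho-Mad domain, with two peaks flanking a trough just anterior to the compartment boundary and a decline toward the sides. Nonspecific staining is very unlikely to imitate that. Activated Thickveins, whose normal substrate is Mad, should fill in the dim lateral pouch.

So I would not run the acceptance test as written. Keep the staining and imaging, replace Baboon with activated Thickveins, and adopt the protocol if driver-only discs show the native nuclear pattern and Thickveins discs show elevated signal across the pouch. I am confident a working stain will show both, whereas I doubt that Baboon would give a clear increase, though I cannot exclude it.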